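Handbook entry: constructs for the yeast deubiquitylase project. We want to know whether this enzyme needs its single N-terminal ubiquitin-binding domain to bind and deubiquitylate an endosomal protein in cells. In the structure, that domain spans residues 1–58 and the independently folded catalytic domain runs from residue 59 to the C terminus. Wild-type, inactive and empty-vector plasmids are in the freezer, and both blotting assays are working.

1. Express the catalytic domain alone, as most people would. This can mislead when truncation also discards a linker that helps bind substrate. Here the folds adjoin, so starting at residue 59 removes just the domain in question and leaves no damaged copy behind.
2. Assay binding and deubiquitylation separately beside the three stored controls, because endogenous enzymes contribute background.
3. Read the blots as usual. Retained function at similar expression makes the domain dispensable in this assay. A loss calls for folding and boundary checks, since the fragment could be defective.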